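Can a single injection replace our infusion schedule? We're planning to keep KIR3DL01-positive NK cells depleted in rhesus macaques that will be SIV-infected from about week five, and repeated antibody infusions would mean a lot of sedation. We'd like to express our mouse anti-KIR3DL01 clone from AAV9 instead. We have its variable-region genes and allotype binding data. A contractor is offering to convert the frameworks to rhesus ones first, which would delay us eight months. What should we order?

Mouse variable domains can be expressed from AAV for months in macaques with little anti-drug antibody (ADA) and no immunosuppressive drugs. Framework conversion may therefore buy you nothing, and even rhesus-derived antibodies can draw ADA.

Order your unchanged variable domains on rhesus IgG1 with M428L/N434S and a heavy-chain C9 tag. Use a CMV enhancer/chicken β-actin promoter, furin-P2A between the chains, and three miR-142 target sites in the 3′ UTR. Pick AAV9-seronegative animals whose allotypes all bind, and give 3 × 10^12 genome copies/kg across six 0.5 mL intramuscular sites.

Your target and infection timing match the setting where this works, with near-complete loss from blood in two weeks. The evidence covers only one clone, so start with two or three animals on your SIV schedule. Track serum antibody, ADA, target counts and tag staining until week 13, and don't abandon the vector over a small ADA peak near week seven.

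Save the contractor for antibody that collapses as ADA climbs. If levels plateau and the cells stay gone, drop the infusions and dose the cohort.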